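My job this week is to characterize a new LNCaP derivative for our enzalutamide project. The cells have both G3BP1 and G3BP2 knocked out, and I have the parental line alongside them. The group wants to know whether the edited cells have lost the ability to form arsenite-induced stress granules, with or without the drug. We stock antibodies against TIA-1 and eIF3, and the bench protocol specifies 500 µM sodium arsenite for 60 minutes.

I will use the full 500 µM for 60 minutes, because a claim that cells cannot form granules needs a strong challenge.

The enzalutamide did make me pause. If I were depleting the androgen receptor, I would be looking for a supporting factor whose loss only delays assembly. That calls for drug-sensitized cells, about 20 µM arsenite and early fixation, since heavy stress hides the delay. But the missing proteins here are G3BP1 and G3BP2, which together are essential nucleators of arsenite-induced granules. Strong arsenite stress does not bypass them, so the bench protocol fits.

1. I will confirm by western blot that both proteins are absent, since either can cover for the other.

2. I will seed parental and edited cells on coverslips at matching densities and give each line 10 µM enzalutamide or vehicle for 24 hours.

3. I will add arsenite for the hour, keeping unstressed partners for every condition to establish background.

4. I will fix, permeabilize and stain for TIA-1 and eIF3, with a nuclear counterstain. LNCaP cells lift easily, so the washes must be gentle. G3BP1 cannot serve as my marker in cells that lack it.

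5. I will image everything with identical settings and score coded images for cells with cytoplasmic foci containing both markers, repeating the experiment with independent cultures.

6. I will compare edited and parental cells within each pretreatment. Most stressed parental cells should have granules. If they do not, I will troubleshoot the arsenite and staining before interpreting anything.

If the parental cells respond and the edited cells remain at background, I can report loss of arsenite-induced assembly. If some edited cells respond, I will stain for residual G3BP to see whether the population is mixed.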